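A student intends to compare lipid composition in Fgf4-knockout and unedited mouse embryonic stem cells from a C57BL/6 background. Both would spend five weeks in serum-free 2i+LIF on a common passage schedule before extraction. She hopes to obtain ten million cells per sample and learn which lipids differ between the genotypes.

**Why might the common schedule fail?**

Experience with Fgf4-mutant E14tg2a cells carrying inducible GATA4-mCherry is that they proliferate much more slowly during lengthy serum-free 2i+LIF culture. Her background differs, so she should check whether her knockouts also fall behind.

**How should she check?**

She should count two knockout clones, the parent and ideally a mock-edited subclone over several weeks, with and without 10% fetal bovine serum. That supplement is a usable default for the E14tg2a mutants, though not an established best. Dividing cells harvested by cells seeded gives F, and no split should be thinner than 1:F. If no line slows, her serum-free plan stands.

**Suppose only the knockouts slow, and serum helps. May she add it to their flasks alone?**

She may do so for stocks, but not for the samples being compared. Serum contains lipids, and its effects may outlast withdrawal, so treatment would be confounded with genotype. She should give both genotypes the same serum exposure and remove it from both at least one day before extraction.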